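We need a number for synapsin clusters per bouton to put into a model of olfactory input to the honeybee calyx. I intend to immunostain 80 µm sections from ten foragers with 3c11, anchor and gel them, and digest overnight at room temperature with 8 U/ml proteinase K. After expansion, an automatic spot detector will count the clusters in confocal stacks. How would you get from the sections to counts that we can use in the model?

The usual route is to stain once and tune the detector afterwards, but expansion generally leaves specimens dimmer, and lowering the threshold admits noise along with faint clusters. Work on the signal first.

Retain your initial staining. Once digestion is finished, wash the gels and repeat 3c11 (1:50) and secondary (1:250) for two days apiece at 4 °C, then expand. Hands-on impressions, rather than systematic measurements, indicate that this improves labelling even after proteinase K.

Before committing ten foragers, divide one brain among four treatments: no repeat, secondary repeated, both repeated, and two secondary rounds with no primary at any stage. Acquire stacks at equal depth and settings, and adjust intensities for each gel's measured expansion. The no-primary gel must stay dark, or your detector may count stuck secondary as synapsin.

Choose the full repeat if it gives the strongest specific signal, the secondary repeat if it is equally good, and single staining if there is no gain. Apply that choice to all ten brains, and only then set the threshold and count.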